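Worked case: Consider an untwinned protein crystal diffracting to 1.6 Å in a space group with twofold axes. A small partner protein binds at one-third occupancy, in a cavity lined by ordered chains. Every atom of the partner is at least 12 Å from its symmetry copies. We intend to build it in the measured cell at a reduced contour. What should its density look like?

Fractional occupancy in a symmetric lattice suggests that the map might superimpose competing arrangements. For that to happen, they must claim the same space. When a molecule overlaps its own mate, their side chains become confused, and a temporary supercell is used to separate them.

Here the 12 Å gap rules that out. Each cavity holds either the partner, in one orientation, or solvent. We should therefore see a single molecule at roughly a third of normal strength, and a lower contour will bring up no mate. Build it in the measured cell, set its occupancy near 0.33, and refine and validate normally.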